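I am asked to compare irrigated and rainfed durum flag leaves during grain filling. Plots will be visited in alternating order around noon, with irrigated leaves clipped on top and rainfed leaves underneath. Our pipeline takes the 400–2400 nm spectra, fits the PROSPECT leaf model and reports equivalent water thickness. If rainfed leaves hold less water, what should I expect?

Time of day is the obvious worry, but alternating the plots spreads it evenly.

More interesting is that the groups are measured differently. A score that responds to an incidental difference will misreport it as the real thing, much as a learning task can count persistent habit as exploration.

Here that would be leaf face. Wheat undersides are brighter in the near infrared and dimmer near 1600 nm, probably for structural or compositional reasons. Indices contrasting those bands read them as wetter, against the strong water bands, and would understate this drought.

That only matters if my output responds to face. Mine is model-fitted water thickness, which tracks water regime without detectable face bias in this crop, leaf and growth stage. I expect lower values in the rainfed plots, and will run the pipeline and compare plot means as usual.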